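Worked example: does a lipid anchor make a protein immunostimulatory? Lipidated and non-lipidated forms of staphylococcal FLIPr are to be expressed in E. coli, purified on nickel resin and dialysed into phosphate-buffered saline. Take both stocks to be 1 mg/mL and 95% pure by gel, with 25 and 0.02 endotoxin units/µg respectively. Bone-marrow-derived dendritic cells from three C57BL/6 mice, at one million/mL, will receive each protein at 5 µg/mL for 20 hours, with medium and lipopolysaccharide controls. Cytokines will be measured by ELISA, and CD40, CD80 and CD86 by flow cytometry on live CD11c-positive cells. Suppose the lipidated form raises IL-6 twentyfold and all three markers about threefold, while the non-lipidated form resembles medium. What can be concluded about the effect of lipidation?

The two stocks differ in endotoxin as well as lipidation, so the first step is to calculate what reaches the cells. At 5 µg/mL, the lipidated protein delivers 125 endotoxin units/mL and the non-lipidated protein 0.1. At roughly 10 units per nanogram, these correspond to about 12 ng/mL and 0.01 ng/mL of lipopolysaccharide.

Dendritic cells respond strongly to around 1 ng/mL, so the contaminant alone could produce the entire rise in IL-6, CD40, CD80 and CD86. The endotoxin assay would have to overestimate by roughly a hundredfold or more for this concern to fade. Gel purity says nothing about endotoxin, dialysis removes it poorly, and the lipopolysaccharide control shows only that the cells can respond. A real effect of the anchor through TLR2 is plausible, but would give the same readouts.

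The lipidated preparation is therefore stimulatory, but the effect cannot be attributed to lipidation. Its endotoxin should be reduced to match the other stock, with protein recovery checked, and the comparison repeated alongside non-lipidated protein spiked to 125 units/mL. Activity that persists in TLR4-deficient cells and disappears in TLR2-deficient cells would support a role for the anchor.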